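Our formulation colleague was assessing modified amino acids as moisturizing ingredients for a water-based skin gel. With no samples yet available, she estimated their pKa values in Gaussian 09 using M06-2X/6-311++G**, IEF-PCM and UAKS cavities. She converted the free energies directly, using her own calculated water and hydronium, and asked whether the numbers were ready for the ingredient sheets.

Switch the single points to D-PCM with `ICOMP=4`, which compensates for electron density outside the cavity. Uncalibrated IEF-PCM values can be about two units too high. Switching should trim typical errors by up to a unit, whereas D-PCM without compensation gains nothing.

Use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, placing `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES` in the PCM input. Retain the present functional and moderate basis, repeat water and hydronium likewise, and verify that compensation appears in the output. Evidence beyond ordinary amino acids is lacking, so compare both models on a measured analogue before filling in the sheets.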